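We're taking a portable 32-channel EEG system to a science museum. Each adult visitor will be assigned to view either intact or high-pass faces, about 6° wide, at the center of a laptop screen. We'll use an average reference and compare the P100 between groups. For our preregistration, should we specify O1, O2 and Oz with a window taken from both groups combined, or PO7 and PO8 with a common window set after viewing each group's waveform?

Small, central high-pass faces can turn the average-referenced adult response negative at O1, O2 and Oz when the P100 should appear. Combining your groups could obscure this, leaving you scoring something that isn't a P100.

Labs report differing outcomes, including which way high-pass filtering shifts latency and amplitude, so let your own recordings settle the order. Register the second option. Confirm a positive peak at PO7 and PO8 in each group, then score both there in a single window that captures both peaks, running later than 140 ms where needed.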